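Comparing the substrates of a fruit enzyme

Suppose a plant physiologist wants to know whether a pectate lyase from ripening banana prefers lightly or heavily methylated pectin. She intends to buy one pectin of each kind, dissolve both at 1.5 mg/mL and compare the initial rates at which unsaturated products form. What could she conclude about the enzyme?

She could conclude only which product reacts faster at that concentration. Some lyases attack low-molecular-weight pectins faster, and this trend can override methylation. If chain length itself is responsible, shortening a pectin should accelerate such an enzyme.

Concentration enters through the ratio of rates on substrates A and B:

vA/vB = (VmaxA/VmaxB) × (KmB + S)/(KmA + S).

As substrate concentration S grows, the second factor approaches one, erasing any preference that rests on Km alone.

To learn whether either issue affects the banana enzyme, she measures each pectin's size, methylation, acetylation and galacturonic acid content. She then compares polygalacturonic acid with intact and sonicated methylated pectin at 0.1 and 2 mg/mL, verifying that sonication reduced size without removing esters.

A size effect can be separated out by assaying some fifteen pectins whose size and methylation vary fairly independently, then regressing rate on the four standardized properties and squared methylation. Curves on large pectins near 0, 55 and 80% methylation supply Vmax/Km for comparison. She should therefore begin with characterization and sonication, and assign a preference once the size analysis and curves agree.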